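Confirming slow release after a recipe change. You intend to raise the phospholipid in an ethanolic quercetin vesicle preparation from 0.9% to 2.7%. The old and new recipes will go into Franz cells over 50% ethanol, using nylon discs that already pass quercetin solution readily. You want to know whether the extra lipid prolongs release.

Expect nylon to distort this comparison. Relative to PTFE, it slows the lean recipe by about a fifth at most, but the rich one roughly threefold, enough to reverse a ranking. Solution passes through both about equally quickly, so its lead over the vesicles cannot vouch for the discs.

The accuracy of PTFE rates remains unproven, but PTFE traps less quercetin and shortens the lag. Soak hydrophobic 0.2 µm PTFE for one hour in ethanol and water (50:50 by volume), and measure both recipes on it.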